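A pharmacologist would naturally assume that cutting back DNMT1, which maintains DNA methylation, simply sensitises cells to demethylating drugs. But the scarce, truncated enzyme probably also recruits other repressors poorly, so drugs that leave methylation untouched switch genes on and get mislabelled. Weaken a protein for one reason, and you may weaken everything it does.

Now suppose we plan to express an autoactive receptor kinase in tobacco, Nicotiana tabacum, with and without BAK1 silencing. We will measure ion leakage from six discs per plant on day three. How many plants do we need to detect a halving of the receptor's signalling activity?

We too are depleting a protein with several possible duties, and their losses would merge into one reading. BAK1 is our DNMT1, and its overlooked duty may be keeping the receptor plentiful. Half as much receptor could pass for half the activity, however many plants we grow.

In Nicotiana benthamiana, BAK1 silencing lowers the receptor SOBIR1, although disabling SOBIR1's kinase raises it. In tobacco that's only a suspicion, so first compare receptor amounts before the tissue collapses. Then pilot the dominant-negative BAK1 variants D416N and C408Y against wild-type BAK1 in unsilenced plants. Match receptor levels, measure leakage and phosphorylation per unit of receptor, and calculate your plant numbers from the scatter in that pilot.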